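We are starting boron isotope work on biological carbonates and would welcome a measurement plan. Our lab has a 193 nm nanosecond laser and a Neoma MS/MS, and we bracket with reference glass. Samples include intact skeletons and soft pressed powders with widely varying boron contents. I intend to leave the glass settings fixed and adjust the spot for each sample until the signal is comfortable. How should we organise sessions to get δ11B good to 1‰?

Use one diameter for both glass and samples. On your system, widening only the sample beam tends to raise δ11B, the reverse of what older instruments and plasma-loading models suggest.

Let your most boron-poor material set that diameter. Aim for roughly 40 mV of 11B on 10^11 Ω amplifiers, starting at 50–80 μm, 4.5 J/cm² and 12 Hz. If you need a wider beam, widen it on the glass too, staying within 10 μm, and recheck accuracy. Keep fluence, repetition rate and mode identical. Do not narrow the beam on soft powders to balance ablated mass, because equal diameters work best even at about double the glass's ablation rate.

The evidence comes from few materials on one instrument, so map your own response. Hold the glass beam fixed and measure a homogeneous carbonate in triplicate at smaller, equal and larger diameters. Plot δ11B(d) − δ11B(matched) against (d/d_glass)². Expect little change below one and a climb above it.

Finally, run secondary standards spanning your textures and B/Ca ratios, and clean the skimmer cone between sessions.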